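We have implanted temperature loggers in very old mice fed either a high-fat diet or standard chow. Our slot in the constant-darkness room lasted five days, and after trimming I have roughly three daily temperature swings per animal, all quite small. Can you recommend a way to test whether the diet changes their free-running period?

Most people would fit one sinusoid and trust the group comparison. However, a few small swings that vary in shape can make one estimator show significant lengthening and another significant shortening.

Using the same detrended window, estimate each mouse's period from a damped cosine and from the average spacing of maxima, minima, upward mean-crossings and downward mean-crossings. Run five separate diet comparisons with Bonferroni correction, and publish them all. Name a direction if they agree. One effect alone is only suggestive, and significant disagreement means the answer remains unsettled pending longer recordings.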